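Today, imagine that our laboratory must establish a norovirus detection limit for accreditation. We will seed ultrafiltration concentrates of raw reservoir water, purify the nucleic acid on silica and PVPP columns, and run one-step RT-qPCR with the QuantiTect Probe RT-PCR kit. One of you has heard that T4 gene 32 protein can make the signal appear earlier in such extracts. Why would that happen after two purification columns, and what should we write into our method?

Nobody can yet tell you why for certain. The protein, gp32 for short, may relieve inhibition by something that gets through the columns. It might instead improve the reaction even with clean RNA. Neither explanation has been established.

What happens is clearer. In at least one raw water concentrate prepared this way, gp32 takes several cycles off the Ct for both human and murine norovirus, and the benefit holds with our kit. The customary additive, BSA, takes off about one at most when used alone. Three cycles correspond to roughly eightfold in template, so stopping at BSA could leave us with a needlessly poor detection limit.

Our draft method therefore specifies 25 ng/µL gp32. Including 400 ng/µL non-acetylated BSA is acceptable, with no demonstrated advantage over gp32 alone. Betaine at 1 M and GC-RICH solution are poor replacements, because positive reactions can disappear. Standards receive exactly what samples receive, since boosting only the samples would overstate their concentrations.

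Not every laboratory sees the same benefit, so we verify ours. Add identical amounts of target RNA to a purified problem extract and to clean water. Run triplicates of each on a single plate, using our existing mix and any BSA it contains, with and without gp32. Include no-template wells and unspiked extract. We are looking for restored detection in the spiked extract, or a Ct drop larger than the spread among replicates.

Next, write in an RNA spike for every extract. A lag beyond about 2 cycles against clean water means trying dilution or further purification and testing again. Even with both proteins, many concentrates, including some from treated water, delay virus seeded before extraction by around 3 to 10 cycles, extraction loss included. Late seeded virus with a punctual RNA spike sends us to inspect the extraction.

We will adopt gp32 only if it passes, and then determine our limit in seeded concentrate using that final mix.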